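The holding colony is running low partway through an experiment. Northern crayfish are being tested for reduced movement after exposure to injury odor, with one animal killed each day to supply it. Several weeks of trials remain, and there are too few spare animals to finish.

Daily killing is unnecessary and confounds donor with day, whereas one frozen pool lasts about a month. Humanely kill three donors together and rinse their cut claw palms and abdominal joints with 100 mL of water per animal. Filter, pool and immediately freeze single-day aliquots at −20°C. Dilute one tenfold after thawing, and give 20 mL per 10 L of tank water within about 3.5 hours. This supplies 150 doses overall. Success with freezing varies between labs, so verify activity against water controls now and until testing ends.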